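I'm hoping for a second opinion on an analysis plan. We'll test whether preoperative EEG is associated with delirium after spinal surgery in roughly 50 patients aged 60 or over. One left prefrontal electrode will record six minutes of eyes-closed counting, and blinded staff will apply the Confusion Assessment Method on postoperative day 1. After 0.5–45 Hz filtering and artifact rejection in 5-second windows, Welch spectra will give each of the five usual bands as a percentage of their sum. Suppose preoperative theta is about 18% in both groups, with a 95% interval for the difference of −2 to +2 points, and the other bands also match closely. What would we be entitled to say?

Expressing each band as a share of the total means that a change in one can move all the others. That would matter if theta differed between groups, since the difference might originate in alpha or delta. Here there is no difference to explain, and the other bands also match. For the denominator to conceal a real theta increase, all five bands would have to rise by nearly the same proportion. Such overall scaling is possible, and would leave absolute power untested, but it does not undermine a conclusion about relative power.

The other concern is whether about 50 patients, perhaps only 10 to 15 with delirium, can support a negative result. The interval answers this directly. It makes mean differences larger than about 2 percentage points, roughly a ninth of the theta value, incompatible with the data at the stated confidence. Smaller differences remain possible, but the marked shift towards theta expected from substantial EEG slowing is not supported.

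The defensible statement is: “Preoperative relative band power at a left prefrontal electrode during eyes-closed counting showed no detectable association with delirium on postoperative day 1. Relative theta was about 18% in both groups (95% interval for the difference, −2 to +2 percentage points), and the other bands were similarly close.” This is an informative negative result for that measure, and the other bands should be reported with their own intervals. It does not extend to absolute power, other scalp sites, other EEG features or delirium beginning later.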